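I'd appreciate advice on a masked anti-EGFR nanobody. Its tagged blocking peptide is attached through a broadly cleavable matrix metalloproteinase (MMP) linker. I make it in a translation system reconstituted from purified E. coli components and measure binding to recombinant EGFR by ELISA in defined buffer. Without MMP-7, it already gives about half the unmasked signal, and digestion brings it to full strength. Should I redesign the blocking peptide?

A hasty diagnosis would blame cutting during production and send you after inhibitors or edited cells, leaving the real weakness untouched.

That diagnosis fits protein made in HEK-293T. Those cells express MMP-2, -11, -15, -16 and -17 and can almost completely activate a construct with your kind of linker. Marimastat leaves some activity there, so full masking calls for the five-gene knockout. Even that rests on limited evidence, with mixed reports from other labs, and anyone using it should verify it on their own construct.

Your protein, however, is made from purified bacterial components and assayed without cells. It meets no MMP until you add one. Your reading is the sensible one, so go ahead with the redesign.

1. Run your usual western blot on treated and untreated material. You should see full-length, tagged protein beforehand and a smaller, untagged product afterward. This also catches incomplete translation products.

2. Build a small panel that varies the blocking peptide's affinity and the spacer length. The current peptide may hold on too weakly or struggle to reach the binding site.

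3. Produce the panel in the same system, alongside the original design, the unmasked nanobody and a no-template reaction as your mock.

4. Measure the concentrations and equalize them, so that poor yield cannot pass for good masking.

5. Give half of each preparation MMP-7 and half buffer, then run dilution series in the ELISA. Compare them below saturation, since excess nanobody can make a useful mask look weak.

6. Work out the leak for each as (undigested − mock)/(unmasked − mock).

7. Keep the variant with the smallest leak that still returns to about the unmasked signal after digestion, and repeat with a fresh preparation. Recovery matters because a peptide that binds too tightly may stay in place after its linker is cut.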